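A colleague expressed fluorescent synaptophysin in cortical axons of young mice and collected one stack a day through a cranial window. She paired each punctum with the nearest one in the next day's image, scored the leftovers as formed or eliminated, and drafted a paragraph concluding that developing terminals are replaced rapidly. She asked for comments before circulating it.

Most people would first tighten this analysis by discarding small puncta. That leaves the error in place, because large developing puncta also move, split and merge within minutes. Each one that relocates beyond the matching radius becomes a loss plus a gain, and a wider radius captures neighbors.

She should withdraw the replacement rates and report net change. Count puncta in the same 3D volume with fixed settings, omitting sessions with bone regrowth or shifted mean punctum intensity. Calculate D = count/volume and percentage change as 100 × (D₂ − D₁)/D₁. Movement inside the volume cannot alter this count, although a flat result can conceal balanced formation and elimination.

To follow individuals, she needs stacks every 30 seconds for up to 30 minutes at each age. These give the fraction moving within a fixed window, along with splitting and merging rates.

The size of the daily overestimate is unmeasured. Her original analysis would be defensible only if movies showed negligible movement beyond her matching radius.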